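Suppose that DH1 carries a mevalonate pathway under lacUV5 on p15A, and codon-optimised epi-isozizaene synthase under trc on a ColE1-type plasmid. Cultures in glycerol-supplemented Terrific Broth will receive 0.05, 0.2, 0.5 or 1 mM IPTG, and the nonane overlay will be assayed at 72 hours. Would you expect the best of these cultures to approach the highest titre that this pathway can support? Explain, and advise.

Model answer: One control is being used to adjust both the making and the use of an intermediate. Turning up such a control raises both together, so a shortage of the consuming enzyme can persist at every setting. The excess intermediate may then restrain its own formation.

IPTG induces both the FPP pathway and the synthase, and trc can make too little synthase even from an optimised, high-copy gene. The remaining FPP inhibits mevalonate kinase, which probably adds to the loss. The best culture may therefore reach only about a third of the attainable titre, while appearing to be an optimum.

The balance should be changed through the promoters. The synthase should be placed alone under T7 on the ColE1-type plasmid, while the upstream pathway stays under lacUV5 on p15A. The host must become DH1(DE3), because DH1 has no T7 RNA polymerase. The IPTG series should then be run with both synthase constructs in that host, sampling at 24, 48 and 72 hours, with roughly a threefold advantage expected for T7.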